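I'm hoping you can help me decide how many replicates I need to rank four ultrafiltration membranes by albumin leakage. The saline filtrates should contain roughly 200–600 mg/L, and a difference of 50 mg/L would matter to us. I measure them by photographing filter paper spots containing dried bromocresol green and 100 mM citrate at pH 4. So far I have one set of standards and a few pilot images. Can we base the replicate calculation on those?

Tune the spots first, because concentration error is colour noise divided by slope. Your solution-style pH can sacrifice two- to threefold in slope on paper, and that much citrate can flatten or bend the response. Try 2.5 mM dye in 10 mM citrate at pH 5. These starting values rest on limited evidence, so calibrate alongside pH 4 and 6 in triplicate, reading red at 15 minutes. Take the steepest response that is linear across your range, verify it with spiked filtrate, and then estimate replicates from fresh scatter, including variation between membrane pieces.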